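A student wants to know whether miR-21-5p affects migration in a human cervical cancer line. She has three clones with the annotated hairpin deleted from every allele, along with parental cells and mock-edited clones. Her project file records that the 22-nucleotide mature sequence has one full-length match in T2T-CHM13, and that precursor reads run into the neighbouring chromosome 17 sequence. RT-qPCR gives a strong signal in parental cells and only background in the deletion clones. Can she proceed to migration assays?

She can. The usual reading, that the deletion removed the source of the microRNA, is appropriate here.

An annotated locus deserves suspicion when the mature sequence also occurs somewhere else. Older human assemblies omit most ribosomal DNA, so short RNAs could be assigned to chance matches while their matches in the repeats went unseen. For example, miR-1275 and miR-4466 are annotated on chromosome 6 but also match transcribed ribosomal repeats. Evidence on whether such repeats supply mature microRNA is mixed, so that has to be checked by measurement in the cells concerned.

This student's sequence has a single match in a complete assembly, which includes ribosomal DNA, and her precursor reads tie production to that locus. She has no second candidate to investigate, and ordinary knockout practice applies.

1. Keep a record of the deletion junctions, and check that working stocks contain no intact allele.
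2. Confirm that the RT-qPCR used equal RNA inputs and that a stable reference small RNA amplified similarly in all samples. A synthetic RNA pool lacking the target makes a suitable blank.
3. Assay migration in all three deletion clones, the mock-edited clones and parental cells, at matched density and passage. Measure proliferation alongside, since slower growth can resemble slower migration.
4. Repeat on separate days and report each clone separately, so that one unusual clone cannot drive the conclusion.
5. Check expression of the overlapping gene, VMP1, because removing DNA can disturb its surroundings.
6. Restore miR-21-5p with a mimic, using a control mimic for comparison, and ask whether any change in migration reverses.

A change shared by independent clones and reversed by restoring the RNA can reasonably be attributed to loss of miR-21-5p. No custom reference or nascent RNA experiment is needed.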